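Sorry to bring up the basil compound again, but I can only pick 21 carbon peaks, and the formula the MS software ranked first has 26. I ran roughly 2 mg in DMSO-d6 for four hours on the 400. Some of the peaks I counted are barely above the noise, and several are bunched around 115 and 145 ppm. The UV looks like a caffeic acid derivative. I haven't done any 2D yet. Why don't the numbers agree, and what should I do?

Most likely you are undercounting. With 2 mg on a 400, quaternary carbons can stay in the noise, and caffeic acid units overlap heavily around 115 and 145 ppm. The formula could also be wrong, since the top software hit is only a candidate. Symmetry is a third possibility, because equivalent carbons share a peak.

1. Reprocess the carbon data with 2 to 3 Hz line broadening for weak peaks, then 0.3 Hz to separate the clusters.
2. Run an edited HSQC on the same tube for an hour or two. It separates overlapping protonated carbons and reveals any hidden under DMSO at 39.5 ppm. Compare it with the proton integrals to spot equivalent positions.
3. Run an HMBC overnight, optimised for 8 Hz, to find the carbonyls and other quaternary carbons. This beats repeating the carbon spectrum, which needs sixteen hours just to double the signal to noise.
4. Meanwhile, check that the mass error is within about 5 ppm, the isotope pattern fits, and the ion isn't an adduct or cluster. The M+1 peak should be about 28% for 26 carbons and 23% for 21.

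If the count is still short, add a few microlitres of D2O and look for new C–H signals, then repeat HSQC and HMBC near 55 °C if needed. Yours may be a salvianolic-type acid, and in some of these a few proton and carbon signals broaden out of sight in DMSO-d6. If the 2D data still support 21, rerun the formula search with that constraint. If they remain too crowded, try methanol-d4 or ask for a few hours on a cryoprobe.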